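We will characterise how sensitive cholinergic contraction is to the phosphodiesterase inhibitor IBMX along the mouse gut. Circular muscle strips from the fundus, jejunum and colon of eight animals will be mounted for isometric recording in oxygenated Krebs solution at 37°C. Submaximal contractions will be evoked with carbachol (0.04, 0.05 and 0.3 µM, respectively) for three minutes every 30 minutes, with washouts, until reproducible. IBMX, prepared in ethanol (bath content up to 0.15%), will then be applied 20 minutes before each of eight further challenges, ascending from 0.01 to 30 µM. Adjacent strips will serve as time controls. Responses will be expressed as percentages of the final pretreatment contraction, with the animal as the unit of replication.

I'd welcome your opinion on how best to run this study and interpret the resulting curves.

The measured force begins with carbachol activating muscarinic receptors. Carbachol resists cholinesterase, so little disappears in three minutes. IBMX enters the muscle and preserves cAMP and cGMP, which oppose contraction. It should remain dissolved and stable, but leaves with each washout, so every cycle needs the full target concentration.

Ethanol accompanies it and could itself alter force. However, 0.15% is roughly 26 mM, and washing prevents accumulation. Any effect is likely to be small beside the substantial inhibition expected from micromolar IBMX, and would need to reach tens of percent to account for the curve. Giving the time controls matching ethanol captures solvent effects and drift together.

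Converting force into a percentage can leave information behind. IBMX may lower resting tone, especially in the fundus, while peak height represents phasic intestinal activity poorly. Area above the immediately preceding baseline, with tone reported separately, handles both.

The design is sound. Confirm that the carbachol doses give similar fractions of each region's maximum, correct against the paired controls, and fit curves per animal. Concentration-dependent inhibition is expected, mainly in the micromolar range. Report IC50 where the curve supports it, and otherwise inhibition at 30 µM. Regional differences describe functional sensitivity to IBMX without identifying a phosphodiesterase subtype.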